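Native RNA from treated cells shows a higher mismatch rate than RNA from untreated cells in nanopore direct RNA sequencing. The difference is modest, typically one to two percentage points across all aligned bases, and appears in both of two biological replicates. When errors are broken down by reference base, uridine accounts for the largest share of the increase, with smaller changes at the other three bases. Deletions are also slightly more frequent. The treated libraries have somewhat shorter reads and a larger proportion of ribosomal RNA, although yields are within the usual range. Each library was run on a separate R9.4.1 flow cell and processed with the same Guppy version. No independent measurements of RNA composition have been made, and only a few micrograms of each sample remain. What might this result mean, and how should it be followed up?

The likeliest explanation is a difference in library composition or run quality. A treatment-induced modification is possible, but one to two percentage points is within the variation between R9.4.1 runs. U is already the most error-prone base in these basecalls, and can show the largest increase even when the modification is on C.

Reanalyze the existing data before using any more RNA:

- Test composition first. Ribosomal RNA is rich in pseudouridine and other modifications, so more of it could reproducibly raise both U mismatches and deletions. Remove those reads and compare the same transcripts at matched coverage.

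- Check degradation and run effects. Match reads by length and time into the run, and compare the enolase control strand if it was included. A similar increase in that control points to the run or library preparation. Avoid matching on Q score, which modifications also lower.

- Locate whatever excess remains. The pore senses about five bases at once, so the miscalled base need not be the altered one. Subtract the untreated mismatch rate at each well-covered position, rank the differences and look for a reference base enriched in the top 5% relative to both the bottom 5% and the overall composition. The enrichment should vanish when you compare the two untreated replicates. Treat it only as a lead, since this may miss sparse modifications in native RNA. Reproducible U-to-C miscalls at particular sites suggest pseudouridine and can be examined at signal level with xPore or Nanocompore, ideally with at least 30 to 50 reads per site in each sample. A diffuse increase better fits analog incorporation or damage, particularly if the treatment makes either plausible.

If the difference disappears after matching, there is no evidence of modification to pursue. If it persists, the best use of the RNA is nucleoside LC-MS/MS covering modifications of all four bases, which typically needs a few hundred nanograms or less. Check integrity on a Bioanalyzer first, and compare equivalently purified fractions, because rRNA carryover would confound this measurement too. A few micrograms of total RNA yields only tens of nanograms of mRNA, so agree on input with the facility beforehand.

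Keep the remainder for testing candidate sites, since bulk analysis can miss localized changes. CMC or bisulfite-based assays suit pseudouridine, while ordinary cDNA sequencing reveals variants and editing. Any repeat nanopore experiment should use at least three fresh replicates with a shared unmodified spike-in.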